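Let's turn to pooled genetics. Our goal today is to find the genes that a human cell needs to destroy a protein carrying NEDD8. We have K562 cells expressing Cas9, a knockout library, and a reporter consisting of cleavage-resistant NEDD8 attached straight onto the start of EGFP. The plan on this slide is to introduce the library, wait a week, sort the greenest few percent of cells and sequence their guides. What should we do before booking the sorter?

We should rebuild the reporter with roughly eight amino acids separating NEDD8 from EGFP. A sorter sees only light, and in mammalian cells the directly attached version gives off very little. You could knock out exactly the right gene, fill that cell with reporter, and send it to waste. The separation lets the fusion shine while still being destroyed quickly.

Now, experience with this repair comes from one mouse line, so we check it in K562. Give half the culture the ubiquitin E1 inhibitor MLN7243, ten micromolar, for two to three hours. Take both halves to the cytometer and to a quantitative GFP blot. On top of your fraction, write treated minus untreated mean fluorescence. Underneath, write treated minus untreated band intensity. That is light per unit of protein. Work it out for a dependable destabilized GFP on the same membrane too, and if ours is several times lower, try a different spacer.

Then blot a cycloheximide chase to make sure turnover is still fast. And if autophagy genes never score, blot those knockouts before you dismiss the pathway.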